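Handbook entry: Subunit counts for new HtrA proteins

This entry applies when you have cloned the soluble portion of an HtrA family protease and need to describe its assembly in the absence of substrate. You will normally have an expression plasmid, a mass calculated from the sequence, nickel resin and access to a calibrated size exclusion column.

The customary approach is to prevent self-digestion with a catalytic Ser→Ala mutation and size only that protein. However, the mutation can itself raise the subunit count, even from one to six. Its generality is unknown, so check each enzyme.

1. Natively purify wild type and mutant with matching tags and boundaries, retaining all peaks. This comparison matters most, because stripping ligands cannot rule out an effect of the mutation.
2. Check the wild type by SDS-PAGE and β-casein digestion (10 µM each, 37°C), since damaged protein is uninformative.
3. Compare loads of 10, 50 and 200 µM across pH 6 to 9, as concentration and acidity can shift assembly.
4. Calculate apparent mass divided by sequence mass. Flexibility can put monomers near 1.2, so resolve doubtful ratios by light scattering.
5. Rerun isolated peaks, because slow exchange can preserve preparation history.
6. Record the substrate-free wild-type state without presuming a trimer, since Gram-positive ectodomains can be monomeric. Label mutant-only species accordingly, and treat assignments lacking intact wild type as provisional.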